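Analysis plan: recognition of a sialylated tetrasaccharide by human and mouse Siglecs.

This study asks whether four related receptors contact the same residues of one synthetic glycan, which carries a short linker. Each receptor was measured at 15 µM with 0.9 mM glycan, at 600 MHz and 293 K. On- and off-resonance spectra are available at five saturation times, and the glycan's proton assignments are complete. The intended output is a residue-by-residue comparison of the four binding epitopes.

Each receptor's off-resonance spectrum should be compared with the free glycan's before any epitope map is calculated. A central contact can be so broadened by binding exchange that its STD disappears, even with glycan in large excess. Routine scaling would then promote a sharper residue to 100% and could create a false species difference.

**Reference.** We will measure glycan alone under identical buffer, field and temperature conditions. Signals that are broad without receptor, as may happen beside the linker, will be classed as undetermined.

**Line-shape screen.** For every assigned signal, we will tabulate width and height with and without each receptor. This will include spectra without a relaxation filter, since filtering further weakens broad peaks. Reporter protons will be selected only afterward, so that informative signals are not discarded as poor data.

**Datasets without marked selective broadening.** We will compute (I_off − I_on)/I_off at each saturation time, obtain initial build-up slopes, and scale them to the largest. Slopes lessen longitudinal relaxation bias but cannot rescue vanished resonances.

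**Datasets with severe, selective, receptor-induced broadening.** No percentages will be produced. A glycan diagram will show broadened protons as probable participants whose STD cannot be measured. Surviving protons with clear STD will be marked separately.

**Interpretation.** If one residue broadens and another receives strong saturation, both will be considered likely contacts, possibly in different binding registers. Only sharp residues lacking STD will be listed as "no contact detected". Numerical comparisons will be restricted to receptors that pass the screen, and all others will be qualitative.

**Controls and limits.** Because the evidence behind this interpretation is limited, we will test whether extra glycan or a competitor narrows affected lines, and probe exchange at a second temperature. Uniform broadening will prompt checks of shimming, viscosity and aggregation. Linewidths alone will not be converted into distances or affinities.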